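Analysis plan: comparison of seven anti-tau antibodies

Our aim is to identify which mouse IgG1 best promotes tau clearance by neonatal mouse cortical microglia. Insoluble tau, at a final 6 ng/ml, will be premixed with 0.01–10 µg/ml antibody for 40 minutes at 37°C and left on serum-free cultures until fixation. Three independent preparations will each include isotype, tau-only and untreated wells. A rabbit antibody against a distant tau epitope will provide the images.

**Primary outcome.** Candidates will be ranked by net lowering, 1 − S(candidate)/S(isotype), where S is above-background tau spot area per viable cell. Scores will be calculated within preparations and compared across doses. A pilot time course will fix an endpoint with control staining well above background.

**Rationale.** Fcγ receptor engagement promotes degradation during exposure, so effective candidates may leave roughly 30–70% of control staining. Complexes lacking engagement still accumulate and may double it. Rewarding brightness could reverse the ranking. These expectations have a narrow evidence base, so every hit requires confirmation.

**Confirmation.** The main requirement is a rebound with the matching D265A variant, which argues against masking. We will also titrate bafilomycin A1 from one hour before exposure, with and without antibody. Rescue will support lysosomal involvement but will not be scored as uptake or as purely antibody-driven degradation. Acidic delivery will be checked using pHrodo-labelled antibody with and without tau.

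**Reporting.** Dim candidates that fail to rebound will remain unresolved, since they may block entry or detection. We will not infer complete degradation or efficacy in vivo.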